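A microscopist would naturally assume that trypanosomes are best fixed at their growth temperature. Yet warm fixation can abolish staining of proteins beneath these parasites' dense coat, probably by cross-linking it into a barrier. Control proteins still stain.

In fixed brain, antibodies to the reporter GFP can label neurons brightly while barely marking astrocytes that also express it. Fixation probably masks binding sites, and heating improves detection. In each case, a visible positive distracts from a hidden target.

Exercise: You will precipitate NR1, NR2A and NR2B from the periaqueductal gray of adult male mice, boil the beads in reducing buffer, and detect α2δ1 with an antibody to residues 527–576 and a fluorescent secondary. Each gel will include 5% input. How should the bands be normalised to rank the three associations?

Solution: Any ranking assumes that one site is equally detectable in all samples. The input, like the bright neurons, cannot vouch for other populations, and dividing by it won't restore a missing signal. Heat offers no rescue here, since the samples are already boiled.

This internal antibody can detect the NR2A-bound pool yet miss those with NR1 and NR2B, possibly through differing glycosylation, so NR2A would look falsely unique. Probe replicate blots for the α2 N terminus and δ1, requiring both to exceed an IgG control reproducibly. Divide unsaturated internal signal by N-terminal signal for each partner, since a varying ratio suggests unequal recognition. Then base comparisons on the N-terminal signal, allowing for bait recovery and checking that δ1 agrees.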